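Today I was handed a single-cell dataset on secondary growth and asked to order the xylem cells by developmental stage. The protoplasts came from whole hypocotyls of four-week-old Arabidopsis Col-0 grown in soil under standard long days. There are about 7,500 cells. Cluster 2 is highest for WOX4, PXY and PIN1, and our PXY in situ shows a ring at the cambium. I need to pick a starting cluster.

Most people would begin at the cambial marker peak, which is cluster 2. Is there any reason for me to distrust that?

It can go wrong in debarked woody stems. Most initials come away with the bark, and ray parenchyma, which can express the same three genes, is left looking like the origin. Even an in situ seems to agree, since rays extend through the youngest xylem. With that material I would match clusters to whole transcriptomes of microdissected rays, vessels and fibers before choosing a direction. Labs have had mixed results on this, so it needs checking in each woody system.

But these are normally grown Arabidopsis hypocotyls, which have no rays to mistake for progenitors. They were also digested whole, so the cambium was never peeled off. Microdissecting references to exclude rays would serve no purpose.

I'll root at cluster 2 and run pseudotime toward the xylem clusters. As usual, I'll confirm that meristem genes fall and secondary-wall genes rise, and I'll describe the order as inferred because we haven't traced lineages.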